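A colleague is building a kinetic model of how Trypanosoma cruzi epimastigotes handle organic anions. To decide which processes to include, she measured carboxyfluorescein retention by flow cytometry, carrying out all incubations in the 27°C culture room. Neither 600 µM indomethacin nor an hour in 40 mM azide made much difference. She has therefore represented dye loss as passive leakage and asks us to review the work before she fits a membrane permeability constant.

The fit should wait, because the constant could absorb active transport that her experiment missed. Indomethacin and azide can have small effects at the growth temperature yet shift several times as many cells at 37°C, probably because warm, uninhibited cells clear dye faster.

She should split one culture between 37°C and 27°C. Her doses can stay, with 7.5 mM probenecid and 200 µM MK-571 added as separate treatments. Azide samples and their controls belong in glucose-free PBS, and the rest in RPMI. She should load with 5 µM carboxyfluorescein diacetate for 30 minutes, reserve a chilled aliquot, wash, and allow 30 minutes of efflux, keeping transport inhibitors present throughout.

For every tube, she should divide median fluorescence after loading by that after efflux. If inhibitors and azide lower this ratio while cells remain viable, the model needs an active export term. The warm arm tests whether that process exists, whereas rates meant to describe life in the insect must come from the 27°C arm. The benefit of warming is not established for every strain, and this pairing checks it for hers.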